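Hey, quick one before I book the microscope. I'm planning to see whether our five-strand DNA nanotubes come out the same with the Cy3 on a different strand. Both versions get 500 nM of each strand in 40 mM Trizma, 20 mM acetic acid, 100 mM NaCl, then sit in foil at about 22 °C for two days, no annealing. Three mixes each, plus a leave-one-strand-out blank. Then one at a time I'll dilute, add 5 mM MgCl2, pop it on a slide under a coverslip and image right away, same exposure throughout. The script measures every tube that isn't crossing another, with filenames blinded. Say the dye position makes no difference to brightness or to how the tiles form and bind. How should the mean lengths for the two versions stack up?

With the dye having no effect on tile formation, binding or brightness, a length difference would have to come from handling. Both versions get the same concentrations and two days in 100 mM sodium, where reversible binding can allow assembly at room temperature. They needn't reach equilibrium, since they should follow the same time course.

The step worth considering is the magnesium addition. Besides helping tubes settle onto glass, it strengthens sticky-end contacts and could promote growth or end joining. To separate the versions, though, it would have to act longer or more strongly on one. You add it to each sample just before imaging, so each gets roughly the same few minutes, and dilution slows both growth and joining. Any shift should be shared. Even an hour's wait in the queue happens without magnesium and adds only about 2% to the assembly time.

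Excluding crossed tubes also tends to remove the longer ones, lowering the measured mean. That would create a difference only if one version were consistently more crowded on the slide. With the same assembly behaviour and dilution, there is no reason to expect that, although it does limit how literally you can take the absolute lengths.

The two versions should have the same mean length within the scatter among your three mixes, and the leave-one-out blank should show essentially no tubes. Go ahead and book the microscope.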